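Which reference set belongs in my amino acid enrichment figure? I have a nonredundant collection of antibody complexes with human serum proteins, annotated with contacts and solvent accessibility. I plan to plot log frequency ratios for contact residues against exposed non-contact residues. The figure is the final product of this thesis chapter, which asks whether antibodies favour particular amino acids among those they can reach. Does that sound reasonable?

Go ahead with the exposed non-contact residues as your reference. Apply the same accessibility cutoff to both groups, add pseudocounts, and plot log[p_contact(a)/p_exposed non-contact(a)] for each amino acid a. Resample whole antigen families to get confidence intervals, and check that your conclusions survive a modest change of cutoff. If another antibody is known to bind the same protein, take its contacts out of the reference set.

Dropping buried residues causes trouble when such a table is summed over spatial neighbourhoods to make a predictor that is judged on every residue. There, the compositional difference between surface and core supplies much of the performance, and a separate exposure feature cannot be relied on to recover it.

Your chapter asks about preference among reachable residues, and it ends with the figure. You have no all-residue prediction score to protect. Including the core would make amino acids such as lysine look more favoured simply because they tend to lie outside. Expect fairly modest enrichments, since epitopes resemble the rest of the surface.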